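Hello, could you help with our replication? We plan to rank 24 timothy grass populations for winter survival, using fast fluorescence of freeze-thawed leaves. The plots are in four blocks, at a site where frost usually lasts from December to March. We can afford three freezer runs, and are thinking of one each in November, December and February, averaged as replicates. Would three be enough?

Before counting them, ask whether they repeat the same measurement. Your samples will have lived through different things, and living material doesn't shed those effects on entering a standard test. Mice show this too: a spell of solitary housing weakens the fear learning that they gain from watching others, though the reason isn't known.

For your grass, the differing experience is accumulated frost. I suspect that two of your runs would be poor predictors, and averaging them in could blur the one useful ranking.

My grounds come from wheat and triticale, where leaves gathered after prolonged natural freezing predict survival better than freshly hardened ones. I can't promise that for timothy, so I would put two runs in late winter, before growth restarts, and keep one in November as a comparison. Each time, take about ten undamaged leaves per population, spread across the blocks.

Analyse each date separately. Across population means, look for reaction-center density, trapping and electron transport all correlating negatively with dissipation. In the cereals, any other pattern suggests insufficient acclimation and a need to resample. Then score the plots in spring, to see whether that screen and the later dates really pick out the better predictions.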